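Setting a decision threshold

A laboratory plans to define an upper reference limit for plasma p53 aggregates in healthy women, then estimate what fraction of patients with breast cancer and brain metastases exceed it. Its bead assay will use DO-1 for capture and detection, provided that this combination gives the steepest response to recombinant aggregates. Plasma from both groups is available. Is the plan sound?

The antibody selection needs changing. A threshold is useful only if the groups differ, and a conformation-insensitive antibody such as DO-1, paired with itself, can give healthy plasma nearly the signal of patient plasma. Few patients might then exceed the limit. A steep recombinant response offers no protection, since it contains no information about plasma background.

Use DO-1 for capture and biotinylated PAb240, directed at an unfolding-exposed epitope, for detection. Accept the weaker signal, verify that real cases and controls separate, and establish the reference limit with that pair.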